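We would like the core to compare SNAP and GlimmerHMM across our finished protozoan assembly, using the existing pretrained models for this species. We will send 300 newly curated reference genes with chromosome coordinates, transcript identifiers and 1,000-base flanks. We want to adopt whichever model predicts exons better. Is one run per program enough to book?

Models borrowed from a distant organism would be the usual concern, but yours match the species. One export for two unlike programs also gives us pause, because a common condition flatters the candidate it happens to suit. A soil bacterium can likewise look poor at making iron-binding compounds simply because the shared medium offers the wrong food. When we train these finders, we tune flanks separately, since length can rival gene number in importance and long flanks can penalise SNAP while sparing GlimmerHMM.

That effect arises during training, though, and you are choosing between finished models that will never learn from your flanks. Book one run each. We will predict across the assembly and score exons between your reference genes' start and stop codons.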